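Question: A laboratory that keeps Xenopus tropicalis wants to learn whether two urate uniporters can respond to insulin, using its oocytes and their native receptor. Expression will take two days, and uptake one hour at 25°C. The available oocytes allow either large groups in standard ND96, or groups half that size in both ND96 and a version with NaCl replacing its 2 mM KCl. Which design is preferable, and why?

Model answer: Both designs test an introduced protein by way of the cell's existing hormone pathway. How strongly such a pathway acts can depend on the ions outside, and extra replicates cannot enlarge an effect that the medium suppresses.

In the commonly used X. laevis oocyte, just 2 mM K⁺ can obscure a severalfold insulin effect and reverse the apparent order of transporter isoforms, probably by reducing signalling. Whether X. tropicalis behaves likewise is only a suspicion. If it does, the first design could deliver two precise false negatives.

The second design is preferable because it tests that suspicion. Express in ND96, then use the assigned buffer for both a 30-minute treatment with 1 μM insulin and the uptake. Give each buffer untreated and water-injected controls, and check phospho-Akt before accepting any negative. If the effect carries over, stimulation should be greater without K⁺. Because the two baselines may shift by different amounts, calculate both S/B and S − B from background-subtracted stimulated uptake S and basal uptake B, separately for each buffer.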